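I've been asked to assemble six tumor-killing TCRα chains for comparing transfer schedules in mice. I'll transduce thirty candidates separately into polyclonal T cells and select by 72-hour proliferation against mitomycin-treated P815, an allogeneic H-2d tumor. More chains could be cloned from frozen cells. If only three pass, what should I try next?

Before cloning more, I should notice that I want one behavior and am selecting on another. Whenever a signal needs steps beyond the activity of interest, real positives can stall at those steps and look blank. A phage can reproduce in a bacterium yet form no plaque, because plaques also require repeated spread through agar.

My extra step is division. T cells can kill tumor cells without measurably proliferating against them, probably because costimulation is poor. This screen can discard about half the killers, so my missing chains may already be cloned.

I'll rescreen against tumor and H-2d splenocytes in parallel, with responder-strain splenocytes as controls. Splenocytes get 25 µg/mL mitomycin C for 45 minutes at 37°C and three washes, then go in at 300,000 per 100,000 responders. Passing either assay advances a chain. Killing will decide: after 24 hours with untreated fluorescent tumor at 2:1, I'll stain with propidium iodide and keep chains that outperform control T cells while sparing a syngeneic tumor.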